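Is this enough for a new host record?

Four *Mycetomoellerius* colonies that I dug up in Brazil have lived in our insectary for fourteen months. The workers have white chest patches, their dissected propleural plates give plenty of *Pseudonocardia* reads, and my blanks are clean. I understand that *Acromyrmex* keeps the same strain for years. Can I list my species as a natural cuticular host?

For now, its status is unknown. Captive *Mycetomoellerius* can gain *Pseudonocardia* that wild workers lack, whatever *Acromyrmex* does. Such colonization would also give you plentiful reads and clean blanks.

Find workers preserved on the day you dug, or collect afresh from several nests, including young workers and foragers. Dissect these too, since whole ants may contain nearly identical gut strains. Claim the record if field plates are consistently positive. If adequate sampling finds them negative, report absence in that population and probable acquisition in your insectary.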